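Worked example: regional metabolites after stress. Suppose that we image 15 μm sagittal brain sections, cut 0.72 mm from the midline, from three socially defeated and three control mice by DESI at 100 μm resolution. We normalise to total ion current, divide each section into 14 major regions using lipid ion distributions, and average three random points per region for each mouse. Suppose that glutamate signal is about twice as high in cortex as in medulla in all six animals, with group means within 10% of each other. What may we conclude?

If the conclusion proved wrong despite agreement among all six mice, the cause would have to be an error repeated in every section. One candidate is the drawing of regions from lipid images, since different lipids can suggest somewhat different borders. To create this contrast, however, points would have to be assigned to the wrong structure consistently. Cortex and medulla are large, far apart and easily recognised in a sagittal section at 100 μm resolution. A border displaced by a few pixels could matter for a small nucleus, but here it would affect few points and would usually blur the difference.

A second candidate is the conversion of tissue content into signal. The medulla is richer in myelin, so extraction, ion suppression and the total ion current used as denominator can all differ from cortex. That bias would recur in every animal and could appreciably change the ratio. To erase the difference, it would have to account for the entire twofold contrast. This is the less likely explanation, because cortex is dense in glutamatergic synapses and is well established to contain more glutamate than the lower brainstem. The bias limits the precision of the ratio more than it threatens its direction. It also largely cancels when the same region is compared between groups.

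The reasonable conclusion is that normalised glutamate signal is reproducibly about twice as high in cortex as in medulla, very probably reflecting higher cortical glutamate, and that this pattern is present in both defeated and control mice. No large stress effect is evident in these two regions at this plane, although modest or local changes and altered synaptic release remain possible. Stating an actual concentration ratio would require a labelled glutamate standard applied across the section or an assay of dissected tissue.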